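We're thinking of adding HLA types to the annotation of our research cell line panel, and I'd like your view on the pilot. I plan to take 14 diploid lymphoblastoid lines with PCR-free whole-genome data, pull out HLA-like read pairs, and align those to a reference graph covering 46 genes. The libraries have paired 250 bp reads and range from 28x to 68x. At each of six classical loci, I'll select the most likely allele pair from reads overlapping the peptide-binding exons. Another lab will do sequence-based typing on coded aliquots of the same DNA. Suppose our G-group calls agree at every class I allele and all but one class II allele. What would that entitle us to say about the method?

Fourteen diploid lines at six loci provide 168 allele comparisons, so the supposed result is 167 of 168, or 99.4%, with 84 of 84 in class I and 83 of 84 in class II.

One concern is that success might depend on unusually deep sequencing. At 30x, each allele receives roughly 15 reads per position, and 250 bp pairs link variants across most of an exon about 270 bp long. Even allowing for losses during read extraction, that is usually ample to separate close alleles. The pilot also reaches down to 28x, and with only one discordance overall, the shallower libraries must have performed well too. Depth is therefore an unlikely explanation, although the number of lines near 30x should be reported.

Another concern is that both methods could share an error because they use the same DNA, for example if a line has lost one HLA haplotype in culture. This would have to be common to undermine the comparison, which is unlikely in diploid lymphoblastoid lines, and the calls would still describe the material being annotated.

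The result would support saying that the method gives G-group types in close agreement with independent sequence-based typing at these six loci, using PCR-free, paired 250 bp data at 28–68x. A rough 95% interval is 97% to nearly 100%, somewhat optimistic because alleles recur among lines. That justifies annotating comparable lines, with the one discordance checked in both datasets. It does not validate the other 40 genes, distinctions within G groups, shorter reads or aneuploid tumour lines.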